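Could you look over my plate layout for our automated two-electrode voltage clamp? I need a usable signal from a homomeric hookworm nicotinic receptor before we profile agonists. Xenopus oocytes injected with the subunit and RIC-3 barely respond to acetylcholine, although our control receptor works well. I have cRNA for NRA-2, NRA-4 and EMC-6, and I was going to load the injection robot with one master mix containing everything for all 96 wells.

Split the plate. Helpers that work separately can shrink or abolish current together, so a silent master mix would rule out none of them. Run receptor plus RIC-3, your positive control, and three groups that add just NRA-2, just NRA-4 or just EMC-6 to that baseline. Record 12 to 15 oocytes per group side by side, through at least day three. Evidence for this interference comes mainly from one receptor, so confirm your winner in fresh oocytes. Then add further helpers individually, keeping a combination only if it beats the best single addition.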